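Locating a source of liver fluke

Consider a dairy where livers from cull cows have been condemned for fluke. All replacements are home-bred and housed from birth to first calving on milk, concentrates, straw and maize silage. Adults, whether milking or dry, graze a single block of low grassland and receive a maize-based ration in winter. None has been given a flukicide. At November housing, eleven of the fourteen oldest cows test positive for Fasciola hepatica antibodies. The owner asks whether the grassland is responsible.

Begin by asking where else these animals could have become infected. On many farms, the answer is the heifer pasture. Untreated cattle lose most of their flukes within two years, but a few survivors can apparently keep many cows seropositive well into adult life. With that history, positive old cows cannot identify the source, and numerical antibody levels, faecal tests and follow-up of negative animals are needed.

These replacements, however, ate no fresh grass before calving. They had no heifer infection to bring with them, and they have grazed only one block since, even when dry. Whether a cow acquired her flukes this summer or three summers ago, she acquired them there. The usual reading is correct: the grassland has been transmitting fluke. Proceed with ordinary control.

First, check that the assay controls passed and read the results against the kit's cutoff. The condemned livers already provide independent evidence of infection, and no comparison of age groups is needed to locate it.

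Second, walk the block and map ditches, springs and trampled wet ground where mud snails could live. Failure to find snails, especially in dry weather, does not overturn the diagnosis.

Third, fence off or drain those areas where practical, repair leaking troughs, and keep stock away from the wettest ground in late summer and autumn.

Fourth, arrange treatment of the adults with the herd's veterinarian. The product must be authorised for their stage of lactation, its timing must suit the fluke stages it kills, and milk withdrawal periods must be observed. The housed heifers need no fluke treatment.

Finally, measure bulk milk antibodies at regular intervals and judge progress by the trend. Antibodies often take up to about six months to disappear after effective treatment, so an early positive does not by itself mean that control has failed.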